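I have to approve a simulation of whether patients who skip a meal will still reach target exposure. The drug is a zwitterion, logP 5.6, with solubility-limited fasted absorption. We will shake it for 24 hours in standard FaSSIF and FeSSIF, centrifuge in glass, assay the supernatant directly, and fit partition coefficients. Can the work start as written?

Loss to filters is the obvious fear with so greasy a compound, but nothing here is filtered.

What bothers me is treating a property of a recipe as a property of the drug. Solutes respond to the whole mixture around them, so a number from a simpler mixture need not hold in the body.

Our recipes leave out fatty acid. Should that exaggerate fasted solubility, I would overpredict exposure without food and call a missed meal harmless when it means underdosing.

Oleic acid can lower fasted solubility by around half in a lipophilic zwitterion, while the fed change depends on pH for its direction. The cause is unsettled and the evidence narrow, so I want our own comparison before signing. I will add matched media with oleic acid and cholesterol, at 0.53 and 0.027 mg/mL fasted and 6.5 and 0.72 mg/mL fed. We will fit standard and supplemented pairs separately, simulate the missed meal with both, and provisionally trust the supplemented result.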